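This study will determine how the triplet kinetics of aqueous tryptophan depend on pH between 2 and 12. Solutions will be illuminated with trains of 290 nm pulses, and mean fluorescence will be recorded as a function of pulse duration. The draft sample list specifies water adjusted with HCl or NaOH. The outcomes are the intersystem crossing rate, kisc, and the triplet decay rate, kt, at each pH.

A direct fit of those samples could report a loss of triplet at low pH that is really a masking effect. Unbuffered acidic tryptophan gains fluorescence over about 0.5–10 µs, offsetting the triplet signal. The probable explanation is light-driven conversion to a brighter protonation form, which reverts about as slowly as the triplet decays.

**Samples.** All solutions will therefore contain 2–10 µM tryptophan and 40 mM HEPES (0.477 g per 50 mL), titrated before final dilution. Even at pH 2, this evidently accelerates proton exchange about fortyfold. Buffer will be retained throughout, because unbuffered samples also show smaller, unexplained distortions at intermediate and high pH. Tris at 40 mM is an alternative, although support for it is limited to lower irradiance.

**Validation.** A 0–40 mM buffer series will be run on the most acidic sample at the highest irradiance. Fitting will proceed only if the upturn is absent and the curves converge at the upper concentrations, since a decay can conceal residual brightening.

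**Acquisition.** Several irradiances spanning roughly 5–90 kW/cm² will be used at about 1% duty cycle. Deoxygenated samples will be included to strengthen the triplet signal.

**Model.** At each pH, a global fit will comprise a triplet, a radical with 60–100 µs relaxation and a slower dark state. Below saturation, the triplet fills at b = σΦ·τ·kisc, with σΦ the excitation rate and τ the fluorescence lifetime. Its amplitude is b/(b + kt), and its relaxation rate is b + kt. Each pH will have its own τ, as applying 3 ns in acid would understate kisc by up to a factor of three.

**Interpretation.** Neutral samples should give kisc of about 28 µs⁻¹ and kt of about 0.74 µs⁻¹ aerated or 0.09 µs⁻¹ deoxygenated. These values lack independent confirmation in acid and will not be imposed there. A protonated triplet of about 26 ns lies beyond the reach of 100 ns pulses.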